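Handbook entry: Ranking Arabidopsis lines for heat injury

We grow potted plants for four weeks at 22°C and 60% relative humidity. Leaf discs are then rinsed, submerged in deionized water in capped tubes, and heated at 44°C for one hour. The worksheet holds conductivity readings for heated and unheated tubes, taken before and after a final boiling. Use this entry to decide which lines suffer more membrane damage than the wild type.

1. Check how the heat was delivered. Potted plants spending weeks above about 32°C need at least 80% humidity, because drier air can stall growth and understate tolerance. These discs were heated briefly underwater, where they could not dry out.
2. Keep the usual chamber settings, since 60% humidity suits growth at 22°C.
3. Divide each conductivity reading by its value after boiling, to correct for total electrolyte content.
4. Subtract the matching unheated fraction to remove background leakage, then compare lines with the wild type. Larger increases indicate greater injury.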